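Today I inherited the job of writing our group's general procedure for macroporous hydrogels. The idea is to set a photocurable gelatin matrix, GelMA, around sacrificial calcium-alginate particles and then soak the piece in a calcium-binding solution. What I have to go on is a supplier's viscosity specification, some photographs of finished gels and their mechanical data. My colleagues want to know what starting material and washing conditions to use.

What must physically leave the gel? Both calcium and polymer must, and citrate deals only with the calcium. Alginate as sold, often well above 100 kDa, can dissolve where it sits and remain caged. Neither photographs nor softness would reveal that.

The central instruction should therefore be to use short chains, around 16 kDa. To get them, we keep aqueous alginate (20 mg/mL) stirring under a cover for three days at 80 °C. We recover it by dialysis with a 3.5 kDa membrane and lyophilization, and only then form particles. For small pieces 1 mm thick, I will specify two days in PBS with 55 mM sodium citrate at 37 °C, then a rinse.

That applies to acellular work. Anyone embedding cells must stop at 20 minutes and accept leftover alginate.

Since this has not worked uniformly elsewhere, I will require a check for each new formulation or size. Users should image fluorescein-tagged alginate deep in the construct before and after leaching, with untreated alginate as the control, and leach longer if signal persists.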